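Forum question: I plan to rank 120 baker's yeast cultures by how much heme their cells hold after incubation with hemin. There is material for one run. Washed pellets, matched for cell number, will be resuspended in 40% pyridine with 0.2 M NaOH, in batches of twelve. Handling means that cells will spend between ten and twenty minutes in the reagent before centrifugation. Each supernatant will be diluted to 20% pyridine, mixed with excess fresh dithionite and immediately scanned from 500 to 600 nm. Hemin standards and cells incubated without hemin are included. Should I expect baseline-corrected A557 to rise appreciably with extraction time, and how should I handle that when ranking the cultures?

I need to know whether extraction is still under way at ten minutes, since only then would a further ten add much signal. Yeast has a tough wall, but the wall is porous to molecules of heme's size and does not need to dissolve. The real barriers are membranes and heme-binding proteins. Forty percent pyridine with 0.2 M NaOH rapidly disrupts the former and denatures the latter, while pyridine coordinates the released heme and keeps it soluble.

Could diffusion be slow enough to matter? For a cell a few micrometres across, a small molecule escapes in well under a second at its aqueous diffusion rate. Even a thousandfold hindrance leaves that at seconds to tens of seconds. Accumulated hemin might be aggregated, but alkaline pyridine is an excellent solvent for it, and deposits within a cell are necessarily tiny. Covalently bound cytochrome c heme could leave less readily, but it is a small endogenous pool, and the cells without hemin indicate the scale of that background. I therefore expect resuspended cells to reach a plateau before the earliest centrifugation.

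The opposite risk is loss during the wait. Oxidized heme in alkaline pyridine should change little over an extra ten minutes. The reduced hemochrome is the less stable species because it reoxidizes in air, and it is made with excess fresh dithionite and scanned immediately, regardless of extraction time. Centrifugation and baseline correction deal with scattering, and every sample is read at the same pyridine concentration.

Having only one run makes mistakes costly, but it does not supply a mechanism for a timing effect, and fitting a correction to a negligible effect would mostly add noise. On these chemical grounds, the risk of an appreciable rise in A557 between ten and twenty minutes is low. I would run the batches as planned and rank directly on baseline-corrected A557, with no adjustment for extraction time.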